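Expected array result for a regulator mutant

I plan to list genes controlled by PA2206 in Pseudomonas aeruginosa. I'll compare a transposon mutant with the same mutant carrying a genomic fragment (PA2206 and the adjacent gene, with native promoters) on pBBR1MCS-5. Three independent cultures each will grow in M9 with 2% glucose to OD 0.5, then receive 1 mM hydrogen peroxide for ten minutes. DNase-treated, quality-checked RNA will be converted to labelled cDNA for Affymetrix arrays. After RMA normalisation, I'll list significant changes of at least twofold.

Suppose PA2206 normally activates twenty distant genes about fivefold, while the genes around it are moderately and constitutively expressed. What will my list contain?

The complementing fragment carries the adjacent gene as well as PA2206, and pBBR1MCS-5 is a multicopy plasmid. The mutant has one chromosomal copy of that neighbour, whereas the complemented strain has that copy plus roughly five to a few tens more, each with its native promoter. Because the gene is moderately and constitutively expressed, its transcript should rise with copy number and comfortably pass a twofold cutoff, whether or not PA2206 regulates it. The array cannot distinguish plasmid transcripts from chromosomal ones. Replication and RMA will not remove the difference, since the extra RNA is really there in every complemented culture.

The array itself is much less of a concern. Both strains share the same probes and processing, and although RMA tends to compress fold changes, a true fivefold change in a detectable transcript should usually remain above twofold with three consistent replicates. Extra copies of PA2206 may alter the size of the response, so the ratios need not equal those in the wild type.

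Your list should therefore contain most or all of the twenty distant targets, higher in the complemented strain, together with the adjacent gene as a false target. PA2206 itself will probably appear too, simply because you supplied it. Other neighbours that lie outside the cloned fragment should remain unchanged. The adjacent gene could be among the strongest hits, and it would look especially convincing because regulators of this family often control the gene next door.

To get a list that you can attribute to PA2206, complement with PA2206 alone, ideally in single copy, and compare against the mutant carrying the matching empty vector. If you keep the present construct, set aside everything encoded on the insert, and test the neighbour separately by RT-qPCR in the wild type and mutant under the same peroxide treatment. On your assumptions, it will show no difference there.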